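Dear student,

Doctors use the Canadian FRAX calculator to forecast fractures over ten years. It asks only whether a patient has had one before, so people with multiple old fractures share a category with safer patients, and their risk comes out too low. Any broad category can dilute an exceptional minority in this way.

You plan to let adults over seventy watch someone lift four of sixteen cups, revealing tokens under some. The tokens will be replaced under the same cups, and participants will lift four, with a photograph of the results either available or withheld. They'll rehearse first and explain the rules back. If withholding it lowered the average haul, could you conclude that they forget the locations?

Your no-photograph group is a broad category too, and anyone who adopts a different approach is the patient with multiple fractures. Their substantial losses, shared out, would exaggerate everyone's forgetfulness.

On grid tasks, hiding the demonstration can induce some adults to repeat it precisely, failures and all, despite rehearsal and good understanding. Nobody has established why. I only suspect it with your cups, so check before blaming memory. Set aside rounds where all four lifts succeeded, and see who copies at least half the rest. Compare their share between conditions, and recalculate the gap without them, as a description only. If it mostly vanishes, report a subgroup that remembers the locations and revisits the empty ones.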